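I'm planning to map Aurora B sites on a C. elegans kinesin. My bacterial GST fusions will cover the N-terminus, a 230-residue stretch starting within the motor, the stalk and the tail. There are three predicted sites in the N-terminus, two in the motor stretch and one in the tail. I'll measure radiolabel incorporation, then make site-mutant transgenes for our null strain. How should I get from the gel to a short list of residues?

Allow for a second round of cloning, because a blank lane won't be enough to remove a region. With Aurora B, a worm kinesin fragment starting inside the motor can be negative while a shorter piece of it labels well. The evidence is a single fragment pair, and the steps below will show whether yours behaves that way.

1. Set boundaries around clusters of predicted sites, including the two in the motor. Add folded full-length kinesin if you can get it.

2. Run Aurora B with INCENP. Include a known substrate and kinase-dead, GST-only and no-substrate controls. Aurora B labels itself, so count only bands missing from all three controls.

3. For every negative fragment with predicted sites, make a shorter piece that retains them, letting their positions determine its length. Assay the long and short versions together at matched loading. This is the step that does most to protect your list.

4. Read each pair. If both label, keep the region and suspect the first assay. If neither labels while the known substrate does, move the region down the list without excluding it. If only the short one labels, keep the region.

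5. Identify the labeled residues by alanine substitution or mass spectrometry. A residue found only in a short piece needs evidence in native protein. The long fragment might misfold and hide a real site, or trimming might expose one that Aurora B never normally reaches. Nobody knows which.

6. Test alanine and glutamate versions for rescue of your null, alongside wild type. If both are expressed but fail while wild type rescues, the residue matters, although that doesn't demonstrate phosphorylation.

Don't allocate transgenes by band intensity alone. Mutants in a strongly labeled N-terminus can still rescue while those of a motor serine in a negative fragment fail. If either motor piece labels, put its residue on your short list.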